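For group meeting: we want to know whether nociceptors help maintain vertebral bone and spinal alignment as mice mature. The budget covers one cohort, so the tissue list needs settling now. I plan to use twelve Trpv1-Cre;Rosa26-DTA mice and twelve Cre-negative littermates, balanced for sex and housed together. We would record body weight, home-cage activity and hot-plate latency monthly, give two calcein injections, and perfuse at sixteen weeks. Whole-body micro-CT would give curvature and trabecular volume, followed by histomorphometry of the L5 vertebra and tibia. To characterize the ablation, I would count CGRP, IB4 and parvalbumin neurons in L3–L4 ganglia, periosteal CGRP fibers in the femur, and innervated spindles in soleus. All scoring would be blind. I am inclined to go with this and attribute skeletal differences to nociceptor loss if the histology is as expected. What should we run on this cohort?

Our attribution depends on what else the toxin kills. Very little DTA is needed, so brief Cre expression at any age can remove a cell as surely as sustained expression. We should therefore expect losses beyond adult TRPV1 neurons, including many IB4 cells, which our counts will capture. Proprioceptors are the other population to worry about, because losing feedback from the muscles that hold the column straight could bend it and change how its bones are loaded. Could those particular neurons die while all our stains looked normal? They could. Soleus reports on one leg muscle, and L3–L4 counts are dominated by limb neurons, so losing a small group serving the back might disappear into the variation between mice. Neurons with different targets can express different genes during development, and even brief Cre expression would suffice.

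This does not show that they die, but we cannot assume they survive, and there is no second cohort. We should run the study as planned while also counting parvalbumin neurons in T6–T9 ganglia, where trunk neurons predominate, and innervated spindles in matched samples of erector spinae. Normal numbers, with comparable weight and activity, would support a role for nociceptors. A deficit would mean reporting the spinal phenotype with proprioceptor loss as a competing explanation.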